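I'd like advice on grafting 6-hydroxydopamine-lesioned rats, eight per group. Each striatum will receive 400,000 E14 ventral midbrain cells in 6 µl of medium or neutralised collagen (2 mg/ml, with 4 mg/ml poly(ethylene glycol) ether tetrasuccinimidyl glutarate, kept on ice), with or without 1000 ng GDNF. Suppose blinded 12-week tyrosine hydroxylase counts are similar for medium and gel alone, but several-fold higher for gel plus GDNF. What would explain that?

Most grafted dopamine neurons die within the first days, following dissociation and loss of trophic support. That leaves plenty of room for a several-fold rescue, and GDNF is a well-established survival factor for these cells. A collagen gel forming around them can keep it nearby during that vulnerable period.

I did consider whether the cross-linker harms the cells, since its succinimidyl esters react with cell-surface amines as well as collagen. To change your interpretation, it would have to kill a large share of the graft, with GDNF merely repairing that damage. However, assuming a polymer of about 10 kDa, you have only roughly 1.6 mM reactive ester, on a molecule that doesn't readily enter cells and is consumed by collagen, other amines and hydrolysis. The resulting gel is soft and highly hydrated. More directly, gel alone matches medium, so there is no sign of a net survival cost. A modest loss offset by a modest benefit is possible, but would not explain counts several times above medium.

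GDNF can also increase tyrosine hydroxylase expression, making existing neurons easier to count. That might contribute a little, but a single dose should be long gone by 12 weeks, so a lasting several-fold difference is much more likely to reflect more surviving dopamine neurons. Sprouting of spared host axons would add fibres, rather than cell bodies within the graft.

The likeliest explanation is therefore that GDNF improved early survival and maturation of the grafted dopamine neurons, with the gel acting as a well-tolerated carrier and probably a short-term local reservoir. Your medium-plus-GDNF group tells you how much credit the gel deserves. If gel plus GDNF exceeds it, that supports an added benefit from gel delivery, whereas similar counts would mean GDNF alone is sufficient. I see no reason here to change the formulation.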